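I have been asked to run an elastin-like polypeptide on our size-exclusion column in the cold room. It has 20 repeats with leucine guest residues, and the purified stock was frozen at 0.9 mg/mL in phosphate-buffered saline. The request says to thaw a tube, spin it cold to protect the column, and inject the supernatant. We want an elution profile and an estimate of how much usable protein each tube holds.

Before that spin, I need to bath sonicate the sample on ice, starting with 30 minutes and replacing the ice as it melts. A stock this concentrated can already hold micron-sized aggregates when it thaws. Short leucine chains can stay clumped far below the temperature at which they came together, so cold alone may not free them. I would pellet good protein and underestimate the stock.

I will thaw on ice and keep the tube there, since assembly starts around 15–20 °C and my bench counts as warm. If the detector allows, I will also dilute below 0.4 mg/mL, although dilution alone may leave existing clumps intact.

Then I will check an unspun aliquot by dynamic light scattering in a prechilled cuvette at 5 °C. Sizes below about 10 nm mean I can spin and inject. Hundreds of nanometers mean more cold buffer and more sonication.

Results are mixed between labs, and the gain is unquantified, so I will first compare peak areas from small treated and untreated portions.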